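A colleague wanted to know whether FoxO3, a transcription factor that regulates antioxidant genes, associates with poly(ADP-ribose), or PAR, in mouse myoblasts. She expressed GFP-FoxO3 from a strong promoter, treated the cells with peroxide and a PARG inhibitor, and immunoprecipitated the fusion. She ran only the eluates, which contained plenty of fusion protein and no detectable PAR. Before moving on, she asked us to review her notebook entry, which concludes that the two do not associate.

The conclusion is premature, because nothing shows that these cells made PAR. An excess of a protein that strengthens antioxidant defenses can blunt the response to peroxide, and a PARG inhibitor only protects polymer that already exists. CHD6 suppresses PAR when overexpressed. Whether FoxO3 does so here needs measuring.

She should first blot total PAR from myoblasts expressing the fusion or GFP alone, after one hour in 5 µM PARG inhibitor with and without 1 mM peroxide. If induction is similar, her design was reasonable.

If induction collapses, she should provide the polymer herself. That means loading streptavidin beads with biotin-PAR, quenching them with free biotin, and rotating them for two hours at 4°C with extract from untreated cells, prepared with protease, PARP and PARG inhibitors. She should then wash, elute and blot for GFP.

Association is supported if the fusion appears on PAR beads but not biotin-only beads, while GFP alone appears on neither. A negative counts only if a known binder, such as GFP-CHD4, is captured alongside. A positive could still involve a bridging protein.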